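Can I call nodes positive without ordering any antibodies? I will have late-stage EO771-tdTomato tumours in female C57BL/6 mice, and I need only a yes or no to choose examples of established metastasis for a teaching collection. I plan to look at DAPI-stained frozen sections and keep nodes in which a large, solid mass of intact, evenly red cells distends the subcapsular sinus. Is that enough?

Yes, tdTomato and DAPI are enough for the nodes you describe.

Extra stains become necessary when you are judging small deposits or comparing burden by fluorescence. In this model, the reporter collects on follicular dendritic cell networks even when there is little spread, and it also turns up inside sinus macrophages. In those jobs you would use CD21/35 and IgD to locate the networks, then count only confirmed tumour cells.

Your criterion is a large mass of whole, uniformly labelled cells that expands the sinus. Transferred protein cannot build such a structure. It can coat an existing network or sit inside a macrophage, but a solid body of reporter-filled cells pushing the sinus open is tumour. Any red mesh in the neighbouring follicles has no bearing on that call.

Find the mass at low power, then go to higher power to see that the red fills intact cells with DAPI-stained nuclei. Record each node that meets your criterion as positive and add it to the collection.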